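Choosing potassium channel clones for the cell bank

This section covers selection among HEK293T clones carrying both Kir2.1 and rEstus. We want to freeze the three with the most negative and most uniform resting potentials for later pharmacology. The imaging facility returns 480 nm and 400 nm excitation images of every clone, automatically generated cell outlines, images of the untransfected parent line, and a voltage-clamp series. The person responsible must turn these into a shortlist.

The tempting shortcut is to rank ratios from the supplied outlines. This can reject a good clone for storing sensor internally. Compartments barely visible at 480 nm may add substantial 400 nm light, distorting both the average voltage and its spread. A tenth more F400 can mimic roughly 10 mV of depolarization, and the sensor-free parent cannot correct it.

1. Use frames taken after the first second, when photoswitching has subsided.
2. Replace filled outlines with thin peripheral strips located at 480 nm, to isolate surface sensor.
3. Cut out parts adjoining internal 400 nm spots, whose light would spill in.
4. On those pixels, calculate R = (mean F480 − background480)/(mean F400 − background400), since background also biases rankings.
5. Convert R with a sigmoid fitted to identically measured clamp images. A whole-cell calibration would absorb only average contamination. Flag values near a plateau as unreliable.
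6. Rank by median voltage and spread. Before freezing, confirm that 1 µM gramicidin brings a sample of each finalist near 0 mV, because lingering differences suggest measurement bias.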